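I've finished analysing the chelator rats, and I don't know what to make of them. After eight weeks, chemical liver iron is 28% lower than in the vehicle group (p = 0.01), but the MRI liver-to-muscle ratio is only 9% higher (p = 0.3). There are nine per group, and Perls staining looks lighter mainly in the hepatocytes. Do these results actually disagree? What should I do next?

They don't really disagree. Less iron should brighten the liver relative to muscle, so all three results point the same way. Working back from your p value, the MRI effect has a 95% confidence interval of roughly -9% to +27%, which leaves room for a substantial response. I'd trust the chemistry and conclude that the chelator lowered liver iron concentration.

Most likely, the ratio is just too blunt for nine rats per group. It isn't proportional to iron, so a 28% fall needn't give a 28% rise, especially at a short echo time, and coil position and muscle signal add scatter. Next, if the livers are heavily loaded, their signal may be near the noise floor, which compresses differences. A third possibility is that the chelator mainly cleared dispersed hepatocyte iron, leaving clustered Kupffer cell deposits that strongly darken gradient echo images. Your staining fits that, but doesn't establish it.

First, plot the log of the ratio against chemical iron for all 18 rats, marked by group. A shared downward trend suggests that MRI is tracking iron imprecisely. Flattening at high iron suggests the noise floor, particularly if liver signal is under about three times background. Different ratios at the same iron level would hint at a distribution effect or a scanning difference between groups.

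If you used the same volume coil with fixed gain and image scaling throughout, try mean liver signal alone too. With little scanner variation to cancel, dividing by muscle can add more scatter than it removes, particularly on spin echo images at short TR. It may not help in your rats, so regress log iron on each measure and compare the residual scatter. Choose on that basis, regardless of the group p value, and label the reanalysis exploratory.

Then redraw the ROIs blind, avoiding vessels and choosing muscle at a similar distance from the coil, and have the Perls sections scored blind for hepatocytes and Kupffer cells separately. If you have liver weights, calculate total liver iron too, since a larger liver can dilute the concentration. Report both effects with confidence intervals, adjusting the MRI for baseline scans if available.

I wouldn't repeat the experiment just to make the MRI significant. For the next cohort, measure R2* before and after treatment, using 8 to 12 closely spaced gradient echoes starting at about 1 ms or less, and calibrate it against terminal chemistry.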